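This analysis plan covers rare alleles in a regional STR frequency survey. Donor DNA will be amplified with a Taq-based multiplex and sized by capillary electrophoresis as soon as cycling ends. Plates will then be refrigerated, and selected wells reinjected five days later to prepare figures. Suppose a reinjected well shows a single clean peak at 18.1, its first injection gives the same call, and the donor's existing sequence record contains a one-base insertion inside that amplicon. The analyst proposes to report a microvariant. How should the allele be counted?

An allele one base above a ladder position deserves attention when it comes from product kept unfrozen, because Taq goes on working after the program ends. With the Y43CS Y-STR kit, a peak about one base longer builds up even under refrigeration, and at room temperature it supplants susceptible alleles in a few days. Other Taq multiplexes can conceivably do likewise. Had the 18.1 call rested on the reinjection alone, we would require a fresh amplification. We would also protect waiting product straight after cycling, by freezing at −20°C or adding either EDTA to about 3 mM or three volumes of formamide, until a comparison of fresh and stored aliquots cleared our storage.

Here, however, the first injection precedes any storage and already gives 18.1. The fresh and stored sizes therefore agree, and the insertion in the sequence record independently accounts for the extra base. No further amplification or storage control is needed for this call. We will report 18.1 as a true microvariant and count it separately from allele 18.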